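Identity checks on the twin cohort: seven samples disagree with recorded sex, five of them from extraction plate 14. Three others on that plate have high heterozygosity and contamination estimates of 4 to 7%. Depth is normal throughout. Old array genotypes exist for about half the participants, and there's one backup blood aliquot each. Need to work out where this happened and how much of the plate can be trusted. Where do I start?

Start by comparing sequence genotypes with the old arrays, all against all across the cohort, using somalier or bcftools gtcheck. Add co-twin relatedness for people without arrays. My bet is a handling error on plate 14, with both swaps and carryover. Sex checks miss same-sex swaps, so five mismatches could mean about ten wrong samples.

Map the true identities and contamination onto the plate layout. A consistent offset or reversal suggests a manifest or orientation error, reciprocal pairs suggest tube swaps, and alleles from neighbouring wells suggest splashing. Repeat for the library layout, and check X and Y depth in all seven, since the two elsewhere could be record errors or aneuploidies.

To locate the step, fingerprint the stored DNA with a small SNP panel. If it's correct and clean, the fault came later, so remake those libraries. If it's wrong or mixed, the fault was at extraction or earlier. Only then re-extract from part of the backup blood, where a persisting mismatch points to collection or records.

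Hold the whole plate meanwhile. Release samples with confirmed identity and contamination below about 1 to 2%, resequence the contaminated three from clean DNA, and check unresolved ones against their backups. Genotypes won't reveal swaps between identical twins, so those depend on tube records and the plate pattern.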